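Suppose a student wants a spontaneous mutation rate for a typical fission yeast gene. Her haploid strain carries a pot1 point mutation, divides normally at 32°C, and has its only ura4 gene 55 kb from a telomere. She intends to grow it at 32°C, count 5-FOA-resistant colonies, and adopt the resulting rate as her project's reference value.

**1. Her essential first step is to measure wild type with ura4 at the same site, also at 32°C. Why?**

Pot1 protects chromosome ends, and normal division does not show that protection is complete. In budding yeast, a healthy-looking capping mutant can expose single-stranded DNA as far as about 70 kb inward, raising mutation severalfold over much of that stretch. Those distances are not established for fission yeast, but they give her reason to check a reporter at 55 kb before calling it typical.

**2. How should she make the comparison?**

She should revive both strains from frozen stocks and grow single colonies side by side at 32°C. She then suspends at least twelve colonies of each separately and plates dilutions on rich medium and on 5-FOA. The rich plates give N, the cells per colony, and the selective plates give the number of resistant cells. A second marker beside ura4 lets her recognize and exclude isolates that have lost the chromosome end. Dividing the remaining mutants per colony by N gives the frequency f. She solves μ = f/ln(Nμ) numerically for each colony and compares the median rates with their 95% confidence intervals.

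**3. What should she do with each possible outcome?**

If the rates match, she can use this reporter at 32°C. Ruling out resection altogether would take a reporter closer to the end.

If the mutant's rate is higher, she should build matched pairs with the only ura4 at other distances, such as 30, 70 and just over 90 kb, and repeat the assay. An excess that shrinks inward supports a telomeric origin, whereas a constant excess suggests a general mutator. For her reference, she should try the innermost site first and adopt it if mutant and wild type agree there. Otherwise, she should take her reference from the wild-type strain.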